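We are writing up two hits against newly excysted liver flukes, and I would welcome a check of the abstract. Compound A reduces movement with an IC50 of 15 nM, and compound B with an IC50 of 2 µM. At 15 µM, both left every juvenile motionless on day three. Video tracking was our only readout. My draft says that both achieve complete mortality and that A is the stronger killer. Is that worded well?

Remove both claims, because your videos establish only motility inhibition. A fluke can lie paralysed yet alive for days at a thousand times the IC50, so B could even be the better killer. Write, "Both compounds abolished movement at 15 µM, and A inhibited motility more potently; survival was not determined." To compare killing, repeat the exposure and stain with fluorescein diacetate and propidium iodide, including solvent and killing controls. Count green-only juveniles as viable and red-only juveniles as dead, list ambiguous ones separately, and base any mortality claim on those counts.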